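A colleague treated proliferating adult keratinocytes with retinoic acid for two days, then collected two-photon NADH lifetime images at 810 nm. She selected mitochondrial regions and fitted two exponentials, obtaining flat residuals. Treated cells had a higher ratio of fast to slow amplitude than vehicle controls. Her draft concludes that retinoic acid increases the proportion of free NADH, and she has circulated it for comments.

Keratin fluoresces in the same band as NADH, with a lifetime of about 1.5 ns that resembles the bound form. Her result could therefore reflect less keratin. Flat residuals cannot distinguish these explanations, and mitochondrial regions contain keratin signal too.

The essential revision is new imaging at 720–750 nm, with emission collected near 450–470 nm. Contamination worsens quickly beyond roughly 780 nm and may dominate at 810 nm. She should first tune through 725–810 nm with NADH, keratin, a mixture, her cells and fibroblasts, then settle below any rise toward 1.5 ns that appears in her cells but not the fibroblasts.

After fitting with the instrument response included, she should weight the lifetimes by amplitude, τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂), and compare distributions. Her ratio must be called apparent, as some keratin signal will remain. She also needs keratin immunoblots of both groups and, ideally, keratin 5 silencing against a non-targeting control. Experience with these controls is mostly limited to monolayers, and silencing may perturb metabolism, so they justify no correction factor.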